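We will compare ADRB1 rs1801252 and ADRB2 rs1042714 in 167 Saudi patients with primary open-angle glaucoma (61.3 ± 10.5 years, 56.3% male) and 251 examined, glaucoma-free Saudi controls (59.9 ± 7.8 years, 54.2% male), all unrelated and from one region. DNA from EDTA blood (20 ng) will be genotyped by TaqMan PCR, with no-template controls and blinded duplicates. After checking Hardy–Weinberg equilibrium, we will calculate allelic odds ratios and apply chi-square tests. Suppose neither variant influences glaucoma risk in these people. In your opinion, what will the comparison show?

The groups share a region, the controls were examined, and the genotyping has sensible checks. Patients are 1.4 years older and about two percentage points more often male, but these differences could confound the comparison only if genotype also varied with age or sex. Both genes are autosomal, and any genotype-dependent survival over 1.4 years would be negligible, so the imbalance is harmless.

Expect similar allele and genotype frequencies in both groups, consistent with Hardy–Weinberg equilibrium. Allowing for the usual 5% false-positive chance per test, the comparison should show no association for either variant, with odds ratios near 1, confidence intervals spanning 1 and nonsignificant chi-square tests.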